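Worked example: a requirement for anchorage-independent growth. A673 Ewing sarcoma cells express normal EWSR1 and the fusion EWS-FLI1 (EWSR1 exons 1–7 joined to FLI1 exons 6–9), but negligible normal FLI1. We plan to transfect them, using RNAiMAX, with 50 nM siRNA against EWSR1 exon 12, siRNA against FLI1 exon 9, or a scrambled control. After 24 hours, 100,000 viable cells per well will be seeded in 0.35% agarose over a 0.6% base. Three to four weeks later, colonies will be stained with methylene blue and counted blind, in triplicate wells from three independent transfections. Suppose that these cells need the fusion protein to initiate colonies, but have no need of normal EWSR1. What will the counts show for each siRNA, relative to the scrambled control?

The FLI1 siRNA will give markedly fewer colonies, while the EWSR1 siRNA will give about as many as the scrambled control.

Could either siRNA deplete both proteins? That would require a shared target sequence, but EWSR1 exon 12 is absent from the fusion, and FLI1 exon 9 is absent from normal EWSR1. The EWSR1 siRNA therefore removes only the dispensable protein. With negligible normal FLI1 present, the FLI1 siRNA is effectively specific for the fusion. Knockdown lasts roughly a week, covering the period when colonies start to form. Some colonies will still arise from cells that escape transfection or recover, so counts should fall without reaching zero.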